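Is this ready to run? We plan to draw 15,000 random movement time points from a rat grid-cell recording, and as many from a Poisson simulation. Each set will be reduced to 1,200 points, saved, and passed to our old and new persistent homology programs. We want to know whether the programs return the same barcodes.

You have data of two origins sharing one selection rule. That can distort a comparison, because whichever candidate the setting suits gets a head start. Here, random sampling largely erases the recorded torus while favouring the Poisson one. Anyone ranking those datasets would need both random and highest-activity subsets of each, plus an oscillating simulation as a control.

For that bias to mislead, though, the answer must depend on how clear each torus is. Yours depends on whether two programs agree about the same saved points. The recorded torus may well be faint, but correct programs will give it identical barcodes.

Go ahead with the random draws. Match the programs' settings and compare births and deaths, bar by bar, within numerical tolerance.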